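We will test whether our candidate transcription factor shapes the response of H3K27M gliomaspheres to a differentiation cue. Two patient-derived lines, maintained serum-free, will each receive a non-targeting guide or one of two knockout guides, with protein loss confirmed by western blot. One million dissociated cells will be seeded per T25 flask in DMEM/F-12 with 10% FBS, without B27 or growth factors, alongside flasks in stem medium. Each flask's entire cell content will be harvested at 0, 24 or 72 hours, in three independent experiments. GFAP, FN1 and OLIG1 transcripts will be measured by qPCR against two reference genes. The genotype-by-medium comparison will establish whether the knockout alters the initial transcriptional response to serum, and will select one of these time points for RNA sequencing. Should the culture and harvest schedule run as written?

The cells first go through dissociation, which induces stress transcripts and kills some of them. That could masquerade as an early response, but the stem medium flasks get the same handling, and the zero hour harvest records each genotype's starting state. Effects of Cas9 and guide delivery are covered by the non-targeting control, while two guides in two lines guard against an off-target or line-specific result.

Once seeded, the cells meet serum and lose B27 and growth factors together. You cannot separate those influences, but together they are your differentiation cue, and every genotype receives it. A million cells in a T25 is 40,000 per square centimeter, a reasonable density that gives little reason to expect exhausted medium within three days.

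The population may then split, with some cells attaching in serum and others remaining as floating clusters. If the knockout changed adhesion, collecting only the attached layer would compare different subsets of cells, which would matter particularly for FN1. However, you are harvesting each flask's entire contents, so both fractions reach the lysate. Cells could also die and drop out of the RNA pool, but nothing stated suggests selective death, and the 24 hour sample leaves little time for differential growth to reshape the population.

At the qPCR step, serum could shift a housekeeping transcript. Two references let you see a disagreement between them, and a shift shared by all genotypes cancels in the genotype-by-medium comparison. That comparison also separates a baseline effect of the knockout from a changed response.

Finally, could the schedule miss the response? Immediate early genes typically peak within an hour or two, but GFAP, FN1 and OLIG1 report changes in cell state that usually develop over one to several days. Harvests at 24 and 72 hours suit that opening phase of differentiation and give you a sensible choice for sequencing, with three independent experiments to show whether it repeats.

I am fairly confident that the design answers your question. Run the culture and harvest schedule as written.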